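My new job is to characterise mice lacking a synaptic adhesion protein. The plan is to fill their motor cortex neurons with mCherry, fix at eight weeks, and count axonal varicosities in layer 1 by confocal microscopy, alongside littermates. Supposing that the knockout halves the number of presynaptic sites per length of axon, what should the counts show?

I notice that nothing in this measurement asks what a counted object contains. When other processes can build the same shape, removing the real thing leaves the imitations behind. Bacteria unable to make biofilm matrix still form clumps when viruses burst their neighbours, and software that scores those clumps as biofilm conceals the defect.

My knockout could likewise keep its hollow or mitochondrial swellings. If a third of control swellings were non-synaptic and stayed put, halving the rest would lower the count by only a third. If failed boutons stayed swollen, it might barely move, and I'd call the protein dispensable. Synapses between swellings would be invisible throughout.

That's only arithmetic, since labs find different proportions and I have none for this mutant. With false boutons and missed synapses both possible, no single factor is safe, and size won't sort them cleanly. I'll check each genotype by volume electron microscopy, registering it to the confocal stacks on vessel branch points. Scoring swellings gives the synaptic fraction p, and searching shafts gives the detected fraction s. For N varicosities along length L, I'll report pN/(sL), including uncertainty in both fractions and resampling by animal.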